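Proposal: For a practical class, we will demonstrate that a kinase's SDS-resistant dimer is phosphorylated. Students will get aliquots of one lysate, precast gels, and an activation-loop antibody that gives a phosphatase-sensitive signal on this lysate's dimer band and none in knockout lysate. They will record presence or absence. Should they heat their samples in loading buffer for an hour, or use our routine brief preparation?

Review: Probing a complex that stays assembled gives me pause, because packed subunits can cover an antibody's site and make a plentiful target seem absent. Kinase dimers that survive SDS can conceal SUMO and certain phosphosites, which appear only after long incubation in 2× SDS loading buffer releases the monomers.

To spoil a yes-or-no test, however, masking has to remove the signal. Your antibody sees its site in this very dimer, and the phosphatase and knockout controls show that the signal is specific. Use the routine preparation, which also preserves the band you want to demonstrate, and have the students probe the dimer directly.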